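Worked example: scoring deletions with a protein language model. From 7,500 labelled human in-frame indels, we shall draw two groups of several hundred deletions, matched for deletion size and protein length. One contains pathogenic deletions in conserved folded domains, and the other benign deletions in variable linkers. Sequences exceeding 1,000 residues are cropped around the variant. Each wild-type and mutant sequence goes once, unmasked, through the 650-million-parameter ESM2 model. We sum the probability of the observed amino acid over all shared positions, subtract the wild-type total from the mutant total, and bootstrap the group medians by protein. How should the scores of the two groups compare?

Let's start with what moves this score. We compare the same residues in both sequences, so the deleted residues contribute no terms and there is no automatic penalty for being shorter. What remains is the change in how plausible the surviving residues look in their new context. If the model were indifferent to a deletion, we would get about zero.

We might worry that, without masking, the model just copies each visible residue and returns a probability near one. To erase the contrast, that copying would have to be almost independent of context. But ESM2's training includes randomly substituted residues as well as unchanged ones, so it learns to judge a visible residue against its surroundings. Unmasked probabilities are inflated, yet they still respond to context. A deletion in a conserved domain disrupts motif spacing, helical register or strand alternation, and can lower confidence at many positions, which our sum accumulates. A variable linker has few such constraints, so its changes should be smaller and of either sign.

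We could also create a signal by cropping, if the two windows contained different flanking residues. Using the same wild-type boundaries for both sequences avoids that. Any remaining edge effects should be small and similar between groups, since we have matched protein length and deletion size.

We should therefore expect the pathogenic domain deletions to have a clearly more negative median, with a longer negative tail, while the benign linker deletions cluster near zero. Individual scores will overlap, but with several hundred per group, the bootstrap interval for the difference in medians will probably exclude zero. Because our groups differ in both structural setting and clinical label, this shows sensitivity to disruption of constrained sequence, without yet telling us how well the score separates pathogenic from benign deletions within domains.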